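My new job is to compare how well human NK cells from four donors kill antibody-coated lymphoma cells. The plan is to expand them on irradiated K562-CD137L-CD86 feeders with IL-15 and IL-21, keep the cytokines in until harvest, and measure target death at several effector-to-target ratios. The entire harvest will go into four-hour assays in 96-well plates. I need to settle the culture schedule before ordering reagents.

This expansion method reminds me of a problem with mouse transfers. Cells that go straight from it into irradiated female NOG-IL-15 mice cause a short-lived loss of weight, which is severe with certain donors. For that work I would wash them and remove all cytokines for the last 2–4 days, and I would check the benefit on our own cells, since labs get differing results.

Here, though, every cell ends up in a plate. The harm that resting prevents occurs in a recipient animal, and I have no recipients. Whatever drives the weight loss, it gives me no reason to alter this assay. A rest would also change the activation state of the cells whose killing I have been asked to measure.

What I need is a fair comparison, with the same feeding schedule, harvest day and viable effector counts for all four donors. I will include wells with targets alone and wells without antibody. I am ordering enough IL-15 and IL-21 to last until harvest and running the assay as planned.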